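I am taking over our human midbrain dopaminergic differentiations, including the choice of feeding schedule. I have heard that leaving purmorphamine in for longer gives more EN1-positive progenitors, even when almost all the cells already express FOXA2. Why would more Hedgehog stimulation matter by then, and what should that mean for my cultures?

The effect is clear in at least one line: day 13 EN1 positivity climbs markedly, while FOXA2, LMX1A and OTX2 hold at their high percentages. So enough exposure for FOXA2 can be too little for EN1.

The reason is unsettled. Continued signalling might switch on EN1 in partly specified cells, or merely hasten a rise that time and late WNT stimulation would bring anyway.

I can act without choosing between them. If our EN1 is low, I'll keep 2 µM purmorphamine until patterning finishes and compare day 16 EN1/LMX1A co-expression against our usual withdrawal.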